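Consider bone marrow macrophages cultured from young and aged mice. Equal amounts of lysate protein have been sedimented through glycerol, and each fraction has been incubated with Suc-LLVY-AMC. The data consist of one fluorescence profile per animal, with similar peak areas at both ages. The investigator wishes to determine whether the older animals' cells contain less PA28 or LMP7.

Fluorescence adds up cleavage by every particle present:

Signal ∝ Σ (particle abundance × cleavage rate per particle).

Removing PA28 can leave this sum nearly constant, possibly because 19S caps sustain activity. Removing LMP7 substitutes β5 cores, whose relative rate is disputed: laboratories find lower, equal or higher cleavage. Equal sums therefore cannot imply equal composition.

It follows that each protein needs its own measurement. Immunoblot every animal's lysate for PA28β and LMP7, and compare loading-corrected bands between ages. Determine your preparation's actual response by dividing each knockout control's summed peak by wild type's.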